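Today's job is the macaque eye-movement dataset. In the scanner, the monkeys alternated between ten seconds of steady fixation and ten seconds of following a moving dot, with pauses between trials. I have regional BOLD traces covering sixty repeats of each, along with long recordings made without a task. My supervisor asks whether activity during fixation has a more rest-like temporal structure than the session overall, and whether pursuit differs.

A quick answer could wrongly declare fixation rest-like. I must stitch the epochs together, and stitching alone tends to lift the detrended fluctuation exponent above the intact session's, to about where chopped rest sits.

My reference will therefore be sixty shuffled ten-second pieces of rest. For that series, stitched fixation and stitched pursuit, I will take log-log fluctuation slopes across one straight, short range. Real differences can survive, but I must look area by area. I cannot assume monkeys show the same shift, so I will check stitched against intact values separately.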